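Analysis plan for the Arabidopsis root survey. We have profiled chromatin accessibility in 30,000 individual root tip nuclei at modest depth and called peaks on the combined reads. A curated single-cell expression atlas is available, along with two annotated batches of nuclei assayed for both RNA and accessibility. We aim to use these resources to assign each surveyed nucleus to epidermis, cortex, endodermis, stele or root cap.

We will first collapse accessibility into gene activity scores, with identical gene-plus-promoter windows and normalization for survey and paired nuclei. Paired nuclei will receive atlas scores through their RNA, and a model predicting those scores from gene activity will label the survey. This design would also accept peaks, but their scattered detection per nucleus may cost more accuracy than their distal information adds. Because support comes from human marrow alone, each paired batch will predict the other using both representations, and we will switch to peaks only if their misclassification rate, averaged over types, is lower.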